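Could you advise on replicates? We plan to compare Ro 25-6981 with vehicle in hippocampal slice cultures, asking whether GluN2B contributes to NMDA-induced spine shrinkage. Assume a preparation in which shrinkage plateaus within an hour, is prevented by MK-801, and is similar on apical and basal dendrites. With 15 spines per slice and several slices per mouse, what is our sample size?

Before counting, I'd ask whether the inhibited protein could still do the job through another activity. Disabled receptors needn't be inert: a truncated one in fly wings still soaks up ligand. In acute slices, agonist-bound GluN2B shrinks spines without ion flow, so Ro 25-6981 misses its role at any sample size, and the glutamate-site competitor conantokin-G is needed.

That requires shrinkage that survives a blocked pore. Yours is prevented by MK-801, so it probably needs ion flow, and Ro 25-6981 is a reasonable first tool, although a negative result wouldn't exclude mixed GluN2A/GluN2B receptors, which it largely spares. Keep it, average the spines within each mouse and treatment, and count mice. Start with eight or nine per group, adjusting for pilot variance.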